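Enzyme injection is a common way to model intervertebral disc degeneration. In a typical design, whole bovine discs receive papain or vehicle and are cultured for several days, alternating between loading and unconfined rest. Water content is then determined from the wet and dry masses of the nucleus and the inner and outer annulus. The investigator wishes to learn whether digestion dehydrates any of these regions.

A vehicle control does not necessarily stay as it began. Its outer annulus can gain water during culture, so papain-treated tissue looks dry despite remaining near its original hydration. Because laboratories obtain different results, check whether your own controls swell.

Randomly set aside one disc from every animal and measure it on day 0, without injection or loading. Present each region against both references. The vehicle comparison gives the treatment's effect within culture, while the fresh comparison reveals which group changed. Describe treated tissue as having dehydrated only when it is drier than fresh tissue.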